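The kinase Akt binds perhaps fewer than one in a hundred of a cell's TSC protein complexes. Even if half of those lose a subunit, a pull-down of all the complexes looks unchanged. The difference appears when Akt itself is pulled down, bringing only its own complexes along.

Similarly, depleting dendritic cells from inflamed mouse lungs can leave their total level, because an inflammatory subset expands as the conventional subsets shrink. In both cases, one figure for a mixed population conceals a large change in part of it.

**Exercise**

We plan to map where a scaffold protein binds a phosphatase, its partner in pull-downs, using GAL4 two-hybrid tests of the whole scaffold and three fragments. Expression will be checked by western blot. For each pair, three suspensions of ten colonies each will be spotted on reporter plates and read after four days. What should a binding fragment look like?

**Solution**

Each spot merges individuals that need not behave alike, and inactive members of a mixture make the active ones look feeble. The spot corresponds to the bulk pull-down or total cell count, and responding colonies to the hidden subset, although here nothing moves in the opposite direction.

A binder may therefore give marginal or erratic growth, and be discarded. Real interactions can activate reporters in only 5–20% of colonies, though why and how commonly are unknown. At 5%, about 60% of these suspensions would contain no responder.

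Instead, patch 50–100 colonies separately per pair, on reporter plates and on plates selecting only for the plasmids. Start with the whole scaffold, and size the fragment tests from its responding fraction. Treat both empty-vector controls identically, score blue, growing patches over viable colonies, and accept an excess that recurs in a fresh transformation.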